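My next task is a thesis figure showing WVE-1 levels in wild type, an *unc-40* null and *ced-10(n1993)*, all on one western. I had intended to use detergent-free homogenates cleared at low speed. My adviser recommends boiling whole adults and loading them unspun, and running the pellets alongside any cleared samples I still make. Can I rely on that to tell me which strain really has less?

Yes, I can. Clearing pellets extra WVE-1 from both mutants, whereas uncleared samples retain it and distinguish the cases: *unc-40* adults have slightly more than wild type, and *ced-10* mutants truly have less. For any cleared preparation, I will bring the pellet to the supernatant's volume and check that together they equal the input. For the figure, I will boil 100 adults per strain in 40 µl of RIPA with 2% SDS plus 20 µl of 5× Laemmli buffer, load 15 µl unspun, and quantify those lanes.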